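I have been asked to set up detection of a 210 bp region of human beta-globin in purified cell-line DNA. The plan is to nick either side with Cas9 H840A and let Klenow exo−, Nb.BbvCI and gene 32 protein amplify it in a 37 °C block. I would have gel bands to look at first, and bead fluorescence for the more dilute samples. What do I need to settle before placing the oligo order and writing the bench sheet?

My first instinct is to match each primer to the strand Cas9 displaces and check its overall melting temperature (Tm). That could cost me the entire reaction. Exponential amplification depends on the 3′ overhang, the bases that run beyond the exposed flap into the duplex between the two sites. If that piece is weak or missing, the reaction fails, and an overall Tm won't warn me.

So I'll mark both non-target flaps on the globin map and draft each primer in three pieces. The 5′ tail carries the Nb.BbvCI site. The middle binds the flap, where a Tm of roughly 40–56 °C can work. Its effect on efficiency isn't established, so I won't spend time tuning it.

The overhang gets my attention. I'll paste only those bases into the calculator and extend them inward until the prediction is above 50 °C. I estimate 15–25 bases, with more needed where GC content is low. Each primer has to pass separately.

At the bench, I'll give the DNA 15 minutes with guide-loaded Cas9, then amplify for 90 minutes at 37 °C. Final concentrations will be 50 nM of each primer and 8 µM gene 32 protein, since this is genomic DNA. If I practice on a PCR fragment, I'll use 2 µM. A no-Cas9 tube will show whether product depends on the nickases, and a no-template tube will show what the reagents make by themselves.

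Even good primers will give more short non-specific products as I dilute the input. For those samples I'll add biotin- and Cy5-labeled peptide nucleic acid probes against the amplicon's middle, about 100 nM each, pull down on magnetic streptavidin beads and read fluorescence. That lowers the detection limit about tenfold relative to gels. The probes can be judged by their whole binding sequence's Tm.

I'll add an overhang Tm column to the order sheet and send it when both entries exceed 50 °C.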